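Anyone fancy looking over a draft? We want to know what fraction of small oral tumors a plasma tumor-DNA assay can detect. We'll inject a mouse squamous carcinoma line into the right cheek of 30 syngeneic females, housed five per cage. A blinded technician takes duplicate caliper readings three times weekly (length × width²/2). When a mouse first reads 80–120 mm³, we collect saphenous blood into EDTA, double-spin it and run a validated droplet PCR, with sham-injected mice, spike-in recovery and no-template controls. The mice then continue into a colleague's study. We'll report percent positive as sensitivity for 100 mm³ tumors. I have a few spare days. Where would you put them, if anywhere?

The blood side of this is well protected. EDTA and double spinning limit leukocyte DNA, spike-ins reveal extraction losses, and sham and no-template samples expose false positives. A saphenous bleed gives little plasma, so some tumors may be missed through sampling alone, but that is part of the assay's sensitivity at the volume you collect. Grouped females are also unlikely to fight enough for wounds to be a major concern.

All of that could work while the figure of 100 mm³ is wrong. A tumor of that size is only about 5.8 mm across by your formula. In the cheek it can grow inward or into muscle, and the calipers also take in skin, fur and any swelling. If overlying tissue adds one millimetre to each dimension, a reading of 100 mm³ corresponds to roughly 55 mm³ of tumor. Hidden inward growth could produce the opposite error. Blinding and duplicate readings cannot remove either bias, because both readings include the same tissue.

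This matters because size is half of the claim, and DNA shedding generally rises with tumor burden. You could report an accurate percent positive for tumors that were really half or twice the stated volume. Since the mice continue into another study, there will be no excised tumors from the day of bleeding to reveal the discrepancy, and later necropsies will come after further growth.

I would put the spare days into checking the calipers against true size. Inject about five extra mice ahead of the main cohort, and when each first reads 80 to 120 mm³, excise the tumor, measure it and weigh it, taking one milligram as roughly one cubic millimetre. If the results fall around your window, proceed unchanged. If there is a consistent offset, shift the caliper trigger before bleeding the 30. If they scatter widely, use ultrasound to time the bleeds instead.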